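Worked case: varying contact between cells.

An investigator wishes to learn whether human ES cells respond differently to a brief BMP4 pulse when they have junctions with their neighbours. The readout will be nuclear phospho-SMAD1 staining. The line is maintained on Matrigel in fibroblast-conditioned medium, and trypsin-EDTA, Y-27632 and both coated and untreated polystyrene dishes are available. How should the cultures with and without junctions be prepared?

The task calls for switching a behaviour that has several controls. In such cases, a drug dose that works in one environment may be insufficient in another, so adding the drug does not establish that the switch has occurred.

Here the behaviour is junction formation, which relies on ROCK keeping myosin II active. The obvious approach is to add the customary 10 µM Y-27632 to the maintenance culture. On Matrigel, however, colonies persist at that dose. Both groups would retain junctions, and similar responses would wrongly suggest that contact is irrelevant.

On untreated polystyrene, the same dose in conditioned medium gives attached cells that self-renew mostly separately. Trypsinise, seed about 10,000 cells/cm², keep the inhibitor present and apply the pulse on day two or three. Do not substitute mTeSR, in which cells fail to attach to this plastic, probably for lack of attachment factors. Use Matrigel with the same medium and dose for the colony group.

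Verify the contrast by scoring the fraction of Oct3/4-positive cells with linear E-cadherin at shared borders, since total E-cadherin may not change. Because the two surfaces also differ, test any apparent contact effect again on Matrigel alone, comparing 10 µM with 20 µM, at which junctions loosen.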